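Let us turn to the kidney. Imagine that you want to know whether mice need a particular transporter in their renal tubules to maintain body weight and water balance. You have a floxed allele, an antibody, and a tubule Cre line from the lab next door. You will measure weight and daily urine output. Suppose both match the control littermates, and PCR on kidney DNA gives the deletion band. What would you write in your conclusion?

Before writing anything, find out how many tubule cells lost the transporter. That band proves only that some did.

The warning comes from the mouse intestine. Delete Lsd1 throughout its epithelium with Villin-Cre JAX 021504, and the animals gain weight poorly and usually develop diarrhea. Use a Villin-Cre line that leaves patches undeleted, and they can look perfectly well, probably because the remaining normal tissue compensates. Whether the same masking happens with your kidney gene is not established, but a partial knockout cannot show that complete loss is harmless in any organ.

So identify your driver by its allele or stock number. Stain kidney sections beside those of Cre-negative littermates, and search the targeted segments for cells that keep the protein. If you find them, look for a driver that leaves none. Even the intestinal results differ among labs, so test the matter at home. Raise small cohorts with both drivers together, each with littermate controls, and compare weight and urine output. A deficit under only one driver means your choice matters. Then write your conclusion from the animals in which staining shows the protein is gone.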